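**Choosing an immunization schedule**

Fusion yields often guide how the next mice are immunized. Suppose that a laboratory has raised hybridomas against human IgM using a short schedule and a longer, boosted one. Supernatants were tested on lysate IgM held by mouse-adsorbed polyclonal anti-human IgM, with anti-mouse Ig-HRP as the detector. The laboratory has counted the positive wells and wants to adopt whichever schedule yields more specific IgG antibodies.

Recount the positives with protein G-HRP before comparing schedules, using an F(ab')2 capture coat so that protein G does not bind the coat itself. This detector ignores IgM. Even adsorbed anti-human IgM can capture mouse IgM, so the original counts may reward a schedule merely for producing more IgM secretors. Irrelevant mouse IgM, tested without lysate, shows whether a given lot does this.

For each schedule, divide the number of lysate-dependent wells positive with both detectors by the number of growing wells screened. Isotype discordant wells, and add any lysate-dependent IgG that protein G missed.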